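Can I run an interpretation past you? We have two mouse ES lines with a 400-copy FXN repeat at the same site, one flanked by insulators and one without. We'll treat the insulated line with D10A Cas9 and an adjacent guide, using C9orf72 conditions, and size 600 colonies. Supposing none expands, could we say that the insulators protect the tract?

Sample size would be the usual complaint, but 600 colonies would very probably reveal a rate of even 1%.

The trouble is that a claim of protection needs a challenge that works without the protection, and yours was validated on another sequence. Repeat motifs can differ sharply in which lesions make them grow. Nicks expand C9orf72, yet can fail at FXN with no insulators involved, for unknown reasons. You could credit your elements with stopping something that was never going to happen.

Challenge both lines with one adjacent double-strand break. Wild-type Cas9 ribonucleoprotein can add 100–240 FXN repeats in roughly 3% of clones, leaving most unaltered. Use 120 pmol of protein and 230 pmol of guide per two million cells, cutting about 15 bp from the tract.

Reports from different labs conflict and that rate is approximate, so first check 200–300 colonies of the uninsulated line alongside untreated subclones. Confirm the gains by long reads, then use that frequency to size the comparison.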